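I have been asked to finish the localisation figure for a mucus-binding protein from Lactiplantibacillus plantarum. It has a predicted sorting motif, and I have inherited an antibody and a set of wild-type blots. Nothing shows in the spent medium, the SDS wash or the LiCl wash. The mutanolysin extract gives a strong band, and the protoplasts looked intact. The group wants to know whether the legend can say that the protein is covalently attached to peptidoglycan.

Digesting the wall frees trapped and tightly bound proteins along with covalently linked ones. Since washes break only some non-covalent contacts, I could get these same blots from cells with no sortase at all. The intact protoplasts only argue against lysis. How often proteins behave this way is unclear, so I need to test ours.

My priority is a sorting-motif mutant to run beside the wild type, with a target deletion to check the antibody. I will collect the medium and treat separate cell aliquots with SDS, LiCl, buffer and mutanolysin. I will load equal cell equivalents and confirm that the washes remove a known non-covalently bound protein.

If the mutation moves protein into the medium or washes, I can report motif-dependent anchoring, even if plenty remains in the digest. If nothing moves, I will test retention on purified walls boiled in SDS, or seek the peptidoglycan-linked peptide by mass spectrometry.

For now, my legend will read, "The protein is tightly wall-associated, consistent with sortase anchoring, although strong non-covalent binding remains possible."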